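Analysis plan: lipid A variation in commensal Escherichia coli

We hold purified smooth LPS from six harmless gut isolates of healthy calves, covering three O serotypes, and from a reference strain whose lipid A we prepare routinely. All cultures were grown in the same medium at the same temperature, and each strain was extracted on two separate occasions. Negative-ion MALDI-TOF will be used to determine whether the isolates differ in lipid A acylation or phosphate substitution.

No spectrum will enter the comparison until cleavage has been demonstrated for that isolate. Members of one species can differ severalfold in the acid, detergent and heating time they require. Because intact LPS is nearly invisible to the instrument, partial release can give a convincing spectrum of an unrepresentative fraction. Evidence on the frequency and cause of resistance is sparse, and serotype does not reliably predict it, so every isolate will be tested. Spare LPS and two days are reserved.

1. A small portion of each LPS will be heated at 100°C for one hour in 1% acetic acid and 1% SDS, with the reference strain as a positive control.

2. Matched loads of treated and untreated material will be examined by silver-stained SDS-PAGE beside a one-tenth load of untreated material. An isolate passes if its O-antigen ladder is absent or weaker than that of the one-tenth load, indicating about 90% cleavage or more.

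3. Isolates that fail will receive 2% acid and 2% SDS, followed if necessary by 4% of each. At both strengths, aliquots will be taken for the gel every hour during four hours at 100°C.

4. Main samples will receive the least severe treatment that removes their ladder. Isolates that passed initially will stay on standard conditions, since overtreatment degrades lipid A.

5. For every escalated isolate, the second extraction will be hydrolyzed in 1 M acetic acid at 100°C for 1.5 to 4 hours. Features on which the two spectra disagree will be considered unresolved.

6. Spectra will be inspected for loss of phosphate (80 Da), aminoarabinose (131 Da) and acyl chains. Both acid methods could inflict the same damage, so the reference will also undergo the strongest treatment used. Differences reproduced by that treatment alone will not be called biological.

The report will list acid concentration, SDS concentration and heating time for each isolate.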